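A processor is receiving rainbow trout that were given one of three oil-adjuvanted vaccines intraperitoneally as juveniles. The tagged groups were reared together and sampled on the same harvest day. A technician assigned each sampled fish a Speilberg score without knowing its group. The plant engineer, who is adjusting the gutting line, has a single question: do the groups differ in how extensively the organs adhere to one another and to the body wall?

The analysis follows from how the scores arise. An oil-based vaccine persists in the abdomen and sustains inflammation. As the tissue repairs, fibrous connections form between neighboring surfaces. Stronger reactions leave wider and firmer attachments, and the scorer ranks these from 0, for no visible lesion, to 6, where the viscera cannot be removed without damaging the fillet.

Such a number misleads when it is taken to represent all side effects. Trout can have pigment without adhesions, while the scale admits pigment only at grades 5–6 and misses fluid and microscopic fibrin. A safety claim would require separate assessment of each.

Here, however, the engineer is asking only about adhesions at harvest. That is the property the scale grades, recorded at the relevant time. An unrecorded pigment spot would not change the answer, so the existing scores can be analyzed as usual.

1. Each fish contributes one ordered category. Tabulate the number at each grade for every vaccine, and give the median and the number with adhesions out of the number examined.
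2. The intervals between grades need not be equal, so work with ranks. Rank all fish together, assigning average ranks to ties.
3. If the vaccines behave alike, their mean ranks should be similar. Test this with Kruskal–Wallis, using the tie correction because many fish will share a grade.
4. An overall difference does not identify which groups differ. If one appears, apply Dunn's test to the three pairs, with a Holm adjustment for multiple comparisons.
5. A small p-value does not convey practical size, and a large one does not prove equivalence. Show the engineer the full distributions, particularly the share of fish in the upper grades.

Report the outcome as a comparison of adhesion severity at harvest. No additional scoring or histology is needed to answer this question.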